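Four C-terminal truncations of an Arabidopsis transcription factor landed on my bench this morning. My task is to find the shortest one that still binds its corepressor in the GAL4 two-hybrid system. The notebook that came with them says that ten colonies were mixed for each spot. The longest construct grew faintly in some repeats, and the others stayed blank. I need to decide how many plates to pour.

My first instinct is to repeat the spots and trust only consistent growth. That could put the boundary in the wrong place, because a true interaction may register in only one colony in five, or even one in twenty. At the lower rate, 0.95^10 says that 60% of those mixtures would hold no responder at all. I don't know whether this pair behaves that way, and its prevalence is unknown, but counting will tell me.

So I need enough plates for 100 separate patches per pairing, including bait with empty prey vector and prey with empty bait vector. I'll start with the intact protein to learn what frequency to expect.

Every colony goes lightly onto X-α-Gal medium without tryptophan, leucine, histidine or adenine, and onto a plasmid-selection plate to establish viability. I'll read everything together after three to five days, recording the share that grows and turns blue.

I'll accept truncations that beat both controls by Fisher's exact test in two independent transformations, even if most patches fail. Then I'll check the shortest with bacterially expressed proteins.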